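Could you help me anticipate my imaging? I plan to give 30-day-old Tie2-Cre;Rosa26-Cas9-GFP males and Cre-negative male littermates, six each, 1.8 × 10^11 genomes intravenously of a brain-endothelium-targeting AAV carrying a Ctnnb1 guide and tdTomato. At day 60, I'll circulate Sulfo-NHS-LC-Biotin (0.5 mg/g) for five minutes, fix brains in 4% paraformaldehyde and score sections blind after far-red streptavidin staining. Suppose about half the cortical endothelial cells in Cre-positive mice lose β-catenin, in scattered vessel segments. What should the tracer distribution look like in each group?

Let's start with one edited vessel segment. Brain endothelium needs continuing β-catenin signalling to maintain claudin-5 and suppress PLVAP and transcytosis. The vessels are largely built by day 30, so we are testing barrier maintenance, and another month is ample for editing and protein turnover. Our tracer is only about 0.56 kDa, so it should cross a weakened wall within five minutes.

Could the unedited half keep the barrier closed, or could diffusion blur the leaks into a uniform haze? An intact segment cannot seal a defective one further along, so we still expect leakage. The tracer also attaches covalently to nearby protein amines, which limits its spread and holds it through fixation. With half the cells affected, neighbouring halos will sometimes merge, but we should still see brighter centres.

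Now let's look at our controls. Tie2-Cre can recombine in the germline, particularly in females, so a Cre-negative pup could inherit an activated Cas9 allele from a parent carrying both transgenes. That animal could leak too. However, it would give itself away through widespread GFP, and it is uncommon when Cre comes from the father, so we can check this in the sections we already have.

In Cre-positive cortex, then, we should see patchy far-red signal extending beyond vessel walls into the parenchyma, merging where edited segments cluster, with darker tissue between. Patches should centre on GFP-positive, tdTomato-positive vessels, although some of those will stay tight because transduction does not guarantee loss of both alleles. In Cre-negative mice, we expect tdTomato-positive vessels without GFP, with tracer confined to the vessels and little parenchymal signal. Both groups should show staining in the meninges, choroid plexus and circumventricular organs, which gives us a handy check that the tracer circulated.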